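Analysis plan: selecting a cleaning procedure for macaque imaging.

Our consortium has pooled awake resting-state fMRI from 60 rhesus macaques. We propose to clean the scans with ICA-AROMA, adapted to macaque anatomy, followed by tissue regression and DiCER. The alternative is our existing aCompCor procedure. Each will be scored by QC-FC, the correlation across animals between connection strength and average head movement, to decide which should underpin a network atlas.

We will execute the proposed pipeline ten times with different recorded seeds, recomputing everything from ICA onward and verifying that decompositions differ. One execution is insufficient because ICA's random starts shift even cohort-wide scores, and DiCER magnifies the shift. Fixing a seed only preserves one arbitrary outcome.

Each repetition will receive its own QC-FC summary, without pooling connectivity matrices. We will report the mean, minimum and maximum, and call the ranking run-dependent if aCompCor lies between those extremes. Existing evidence is limited and human, so these repetitions will establish the spread in macaques.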